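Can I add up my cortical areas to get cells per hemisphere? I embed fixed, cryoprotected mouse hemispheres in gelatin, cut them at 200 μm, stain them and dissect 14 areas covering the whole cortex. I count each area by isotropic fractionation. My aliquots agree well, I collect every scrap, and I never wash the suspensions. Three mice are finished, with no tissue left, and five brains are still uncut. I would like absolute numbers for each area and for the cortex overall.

Best answer: Leave one hemisphere of each remaining brain unsectioned, and use its cortical count to calibrate your sum. A workflow like yours can come out roughly 25-30% low even without washes, probably because tiny losses build up as fragments are cut, trimmed and moved. Agreeing aliquots tell you nothing about nuclei that never reached the suspension.

Dissect the unsectioned cortex whole, with the same outer borders and treatment of white matter, and count it. Process the other side as before. For each mouse, calculate F = intact total / sum of the 14 areas, and multiply its areas by that F before averaging across mice. Report raw counts and factors too. Check that the factors are similar and that the intact totals fit independent counts of the same structure.

For the three finished mice, borrow the factor from your other five and label the results as estimates. Until then, use about 1.4, allowing at least 1.25-1.6 because that value rests on little evidence. Either correction assumes symmetric hemispheres and equal proportional loss everywhere.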